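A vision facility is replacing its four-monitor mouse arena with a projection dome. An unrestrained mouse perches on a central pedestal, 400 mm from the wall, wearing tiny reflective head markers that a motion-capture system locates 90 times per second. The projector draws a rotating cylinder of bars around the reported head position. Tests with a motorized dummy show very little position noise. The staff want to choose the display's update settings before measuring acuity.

**1. Most people would first send each clean position straight to the projector. Why can that fail?**

A sudden shift enlarges the bars on one side, resembling an approaching object. The mouse may recoil, shifting the cylinder and provoking another recoil. This oscillation can disrupt following even with excellent tracking. Dead zones and speed-adaptive filters also pass those sudden shifts.

**2. What should the staff use, and at what cost?**

They should deliberately slow the center by averaging the latest 60 positions, about 0.7 seconds, initially filling the buffer with the first valid reading. Bar rotation and scored head angles skip this filter. A temporary 12 mm offset alters spatial frequency by up to roughly 12/400, or 3%.

**3. Can the dummy establish the right window?**

It cannot, because it never startles. The starting window is provisional, and the loop rests on limited observation. Staff should log head and center positions with live mice, lengthen the window until alternating shifts and recoils disappear, and keep that setting for every group.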